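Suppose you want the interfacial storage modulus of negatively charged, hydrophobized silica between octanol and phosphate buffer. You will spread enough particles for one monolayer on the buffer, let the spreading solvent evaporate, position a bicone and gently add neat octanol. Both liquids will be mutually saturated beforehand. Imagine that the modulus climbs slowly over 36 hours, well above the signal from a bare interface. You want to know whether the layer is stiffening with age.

**1. When does a rising modulus mislead with these materials?**

It misleads when the silica is dispersed throughout the octanol. Those particles settle, and an ordinary dispersion can deliver a hundred or more monolayers' worth in a day. The bicone may then be sensing sediment above the interface. Such experiments call for timing the settling, measuring before it begins and confirming adsorption separately.

**2. Could that happen in this cell?**

No. The entire supply of silica is one monolayer, placed at the interface before the run, and the octanol is added neat. There is no reservoir overhead from which a thick deposit could grow, however much water the oil holds. A settling test would have no dispersion to follow.

**3. How should the measurement be run and interpreted?**

Follow normal practice. Choose a strain in the linear range, hold the temperature steady and correct for drag from the bulk liquids. Record the full 36 hours, and report a rise well above the bare-interface signal as stiffening of the spread layer.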